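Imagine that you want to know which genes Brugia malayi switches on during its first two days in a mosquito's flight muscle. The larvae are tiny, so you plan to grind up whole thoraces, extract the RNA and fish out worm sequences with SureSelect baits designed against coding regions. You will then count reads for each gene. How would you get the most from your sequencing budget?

You might expect coding baits to deliver coding reads. From total RNA, though, only about a fifth to a third of worm reads are coding, because so much rRNA comes along. Plan on selecting poly(A) RNA first, or expect to sequence some two to six times deeper.

Different labs get different results, so try a shallow total RNA capture of your most sparsely infected sample. Map to both animals together, and keep the multimappers, or you'll hide the rRNA. If coding reads are affordable, stay with total RNA. If rRNA swamps them, test a selected aliquot and adopt it if it wins.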